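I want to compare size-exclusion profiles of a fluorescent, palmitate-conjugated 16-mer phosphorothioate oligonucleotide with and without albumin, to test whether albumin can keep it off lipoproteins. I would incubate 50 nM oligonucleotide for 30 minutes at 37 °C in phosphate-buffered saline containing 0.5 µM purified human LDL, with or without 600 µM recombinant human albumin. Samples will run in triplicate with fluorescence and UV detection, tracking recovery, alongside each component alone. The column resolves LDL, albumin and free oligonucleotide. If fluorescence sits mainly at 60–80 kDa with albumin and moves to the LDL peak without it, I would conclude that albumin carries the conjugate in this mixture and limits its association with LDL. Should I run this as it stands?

The interpretation depends first on whether fluorescence at 60–80 kDa means albumin binding. An extended, charged oligonucleotide can elute earlier than its mass suggests, and a palmitate conjugate might self-associate. However, the column resolves free oligonucleotide from albumin, and the conjugate-only run would expose an aggregate at that position. Albumin at 600 µM could contribute appreciable background against 50 nM label, but the albumin-only run measures this directly.

The more serious concern is that size exclusion dilutes and separates binding partners, so the profile need not preserve the distribution in the tube. Conjugate leaving albumin would tend to trail towards the free position or be lost on the column, which the profile and recovery would reveal. Conjugate leaving LDL could be collected by the slower albumin band behind it, exaggerating albumin's share. Yet the proposed result includes retention on LDL when albumin is absent, showing that this complex can survive the run. Any additional removal by albumin would itself be competition. Exact equilibrium fractions would be uncertain, but the claim does not need them.

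The roughly thousandfold molar excess of albumin might seem to predetermine the outcome, but both concentrations are of the order found in plasma, and the question is whether albumin competes in this mixture. LDL is in tenfold excess over conjugate, so a shortage of particles is not a concern. Residual fatty acid or stabiliser in recombinant albumin could occupy binding sites, but that would chiefly weaken albumin binding and would not explain fluorescence travelling with it.

Free dye or degradation products could confuse the signal, although a phosphorothioate should be stable for 30 minutes with purified proteins, and released dye would be evident in the conjugate-only run if present in the stock. The fluorophore may be brighter on one carrier than the other, which could skew percentages, but the LDL peak can be compared directly between conditions. The dye and backbone may also contribute to binding, which would matter only if the conclusion credited palmitate specifically.

The design therefore supports the limited claim being made, and I would run it as it stands. The predicted shift, with comparable recovery, would justify concluding that albumin carries this conjugate and limits its association with LDL in this mixture.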